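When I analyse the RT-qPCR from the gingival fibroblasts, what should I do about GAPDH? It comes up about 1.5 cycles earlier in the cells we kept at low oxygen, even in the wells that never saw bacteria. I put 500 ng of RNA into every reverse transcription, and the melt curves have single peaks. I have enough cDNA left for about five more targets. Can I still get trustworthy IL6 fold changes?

Yes, you can probably rescue these, but drop GAPDH as the reference. It is a HIF target, and with equal RNA input, hypoxic induction is the likeliest explanation. A shift of 1.5 cycles would understate IL6 about 2.8-fold in low oxygen relative to normal oxygen.

Spend three of your five remaining targets on RPLP0, TBP and YWHAZ, keeping two for repeats or another candidate such as B2M. Avoid PGK1, which is also induced by hypoxia. Check for 90 to 110% primer efficiency on spare cDNA first, then run all samples for each gene on one plate.

Keep the genes whose group means differ by less than about 0.5 cycles across both oxygen and infection conditions, and normalise IL6 to the average Cq of the best two or three. Do your statistics on the delta Cq values.

If all three also come up 1.5 cycles early, suspect RNA quantification, quality or a reverse transcription batch effect. If none is stable, report IL6 relative to input RNA and state that limitation, remembering that bacterial RNA can contribute to the 500 ng.

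Meanwhile, your infected versus uninfected fold changes within each oxygen level are usable, provided infection itself does not move GAPDH.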